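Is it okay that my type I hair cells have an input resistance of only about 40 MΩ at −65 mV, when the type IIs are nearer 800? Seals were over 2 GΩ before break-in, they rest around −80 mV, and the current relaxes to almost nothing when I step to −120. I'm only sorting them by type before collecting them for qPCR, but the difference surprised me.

Yes, that's what healthy type I cells look like. They have a large, low-voltage-activated potassium conductance, gK,L, which is mostly open at −65 mV and brings input resistance down to tens of megaohms. Type IIs lack it, so 800 MΩ is normal too. A leak would pull the resting potential towards zero and persist at −120 mV, whereas your current shuts off as gK,L should.

For sorting, keep using that step to −120 mV. Deactivation is a better criterion than resistance alone, because gK,L's activation range varies between cells and can shift during dialysis. Type IIs usually show sustained or slowly growing inward current instead. If you're using rodents in their first postnatal week or so, some type Is won't have gK,L yet, so note cell shape and set ambiguous cells aside.

For the qPCR, keep recordings brief and include a sample of bath solution as a negative control. Calyx remnants can cling to type Is, so bear that in mind if neuronal transcripts appear. Otherwise, carry on collecting.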